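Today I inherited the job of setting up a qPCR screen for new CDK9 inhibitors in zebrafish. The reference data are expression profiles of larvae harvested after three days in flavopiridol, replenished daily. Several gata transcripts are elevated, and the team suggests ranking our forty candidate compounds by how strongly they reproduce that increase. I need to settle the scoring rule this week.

That score might reward adaptation. Replenishing flavopiridol does not ensure lasting inhibition, and a gene that initially drops can finish above control. Before choosing markers, I will measure the transcripts and polymerase II phospho-Ser2 at about four hours and at three days, dividing normalised treated signals by age-matched vehicle signals. The score should use the earliest expression changes accompanied by a phosphorylation ratio clearly under one. A late blot alone cannot validate it, because RNA can bounce back while phosphorylation remains low. The timing is poorly established, so this pilot comes first.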